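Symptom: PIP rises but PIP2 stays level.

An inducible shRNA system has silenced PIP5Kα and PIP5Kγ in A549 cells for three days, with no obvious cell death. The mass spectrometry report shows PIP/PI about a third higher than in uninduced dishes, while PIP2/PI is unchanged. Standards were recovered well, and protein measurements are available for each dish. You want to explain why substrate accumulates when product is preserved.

Such data can arise when PI and PIP2 decline together while PIP stays constant. With both at three quarters of control, PIP2/PI reads 1.00 and PIP/PI reads 1.33. Prolonged loss of both kinases can lower PI in living cells, although the evidence is narrow and the mechanism unknown. Real compensation could look identical, and good recovery cannot distinguish the two.

1. Calculate PI over its standard for identically seeded induced and uninduced dishes, paired by experiment. Use protein to help judge whether there were simply fewer cells.

2. Retain the ratios only if the confidence interval excludes a PI change that would alter your explanation. Otherwise, express each lipid against its standard and protein.

3. Check whether those values are precise enough. With control coefficient of variation CV, detecting a fractional change d at 80% power requires about 16 × (CV/d)² replicates per group. If the change cannot be resolved, call it undetermined.

4. Move to roughly 30 minutes of pan-PIP5K inhibition. Titrate two compounds in cells, below their solubility limits, and confirm that PI holds steady.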